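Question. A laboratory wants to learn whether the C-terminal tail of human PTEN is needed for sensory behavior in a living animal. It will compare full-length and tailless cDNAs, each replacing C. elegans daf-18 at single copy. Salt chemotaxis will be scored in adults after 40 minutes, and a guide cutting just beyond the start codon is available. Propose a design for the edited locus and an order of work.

Model answer. Removing part of a protein is informative only if the intact version works in the same setting, and here that setting is another species' gene. Keeping the host's regulatory sequences seems the most faithful choice, but it does not ensure a working dose of a foreign product. An accurate edit can yield a complete message and no detectable function.

This happens when PTEN sits directly between the daf-18 promoter and 3′ UTR: the worms avoid salt as though the gene were absent. Too little protein may be responsible, though that has not been shown. Built this way, even the full-length strain would look null, and any contribution from the tail would be invisible.

PTEN can nevertheless substitute at single copy, so the laboratory should use the configuration known to permit it. This is the native promoter, GFP::T2A, in-frame PTEN with a stop codon, the unc-54 3′ UTR, and a loxP-flanked cassette for neomycin resistance and pharyngeal GFP. It is inserted using arms of roughly 500 bp. The cassette is not excised, and nothing else is trimmed, as the essential elements are unidentified.

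The full-length strain and a matched null come first, tested with wild type on the same day. Once their separation clearly exceeds plate variation, the tailless cDNA and an inactive G129E control go into exactly the same configuration, for comparison with the full-length strain.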